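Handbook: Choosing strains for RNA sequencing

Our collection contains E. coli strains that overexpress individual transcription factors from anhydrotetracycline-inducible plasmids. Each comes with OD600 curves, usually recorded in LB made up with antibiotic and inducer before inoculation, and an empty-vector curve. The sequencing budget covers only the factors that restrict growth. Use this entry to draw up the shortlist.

Build the shortlist from cultures induced at OD600 0.5.

1. Regrow the strains in triplicate without inducer, because exposure from inoculation can slow the empty vector and hide good candidates.
2. At 0.5, split each culture between 0.2 µg/mL anhydrotetracycline and solvent, so each has its own baseline.
3. Confirm that both empty-vector halves grow alike, since this timing is not widely tested. If they differ, induce later or use less.
4. Shortlist factors that lose more doublings on induction than the vector does, because that excess reflects the insert.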